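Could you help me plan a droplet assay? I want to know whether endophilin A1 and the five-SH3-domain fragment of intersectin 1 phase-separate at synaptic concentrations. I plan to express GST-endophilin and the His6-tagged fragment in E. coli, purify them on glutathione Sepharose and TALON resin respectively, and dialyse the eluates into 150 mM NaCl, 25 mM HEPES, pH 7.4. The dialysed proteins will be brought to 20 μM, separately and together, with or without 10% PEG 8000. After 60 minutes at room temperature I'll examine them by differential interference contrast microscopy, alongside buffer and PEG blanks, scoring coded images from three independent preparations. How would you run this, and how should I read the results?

The detail I'd look at hardest is that GST stays on your endophilin. Endophilin already dimerises through its BAR domain, and GST also dimerises, so the fusion could link into larger assemblies with extra binding sites. Phase separation is very sensitive to that valency, and at 20 μM in 10% PEG, a modest shift in threshold could turn a clear solution into droplets. A single affinity step can also leave nucleic acids, chaperones and truncated protein that promote condensation. These artefacts would recur in all three preparations while your blanks stayed clear. The small His6 tag is a lesser worry.

I would cleave both tags, remove the tags and protease, and follow with ion exchange and gel filtration into your assay buffer. Check purity on a gel and look for an A260/A280 of roughly 0.6. Spin out aggregates, then titrate each protein and the mixture from about 1 to 40 μM, with 0, 3, 5 and 10% PEG. Include free GST and the uncleaved fusion for comparison, although a negative with GST alone cannot clear the fusion. Use passivated glass, and check that droplets fuse, round up and dissolve on dilution.

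As written, a positive result would only show that your tagged preparations condense, so base the conclusion on the cleaved, polished proteins. Droplets without PEG would support phase separation at the concentration tested, while droplets only with PEG would show dependence on crowding. A lower threshold in the mixture, at matched total protein, would support cooperation. Droplets that disappear after cleavage and polishing should be attributed to the tags or contaminants.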